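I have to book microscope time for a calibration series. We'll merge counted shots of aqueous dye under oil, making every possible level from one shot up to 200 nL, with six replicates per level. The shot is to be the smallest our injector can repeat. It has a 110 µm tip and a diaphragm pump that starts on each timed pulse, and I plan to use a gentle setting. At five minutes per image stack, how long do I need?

The booking follows from the number of levels, and that follows from the minimum shot. That minimum is being set by a machine that must work up to a breakthrough force on every cycle. The more slowly such a machine arrives there, the less certain the breakthrough tends to be. Making it reliable means keeping it on longer, which enlarges the smallest usable step.

For us, breakthrough means pushing the meniscus out of the tip, and the delay probably comes from the motor and tubing coming up to pressure. At a gentle setting I should expect about 50 nL per stable shot. I'd get four levels, book two hours, and believe that no finer series was possible.

In fact, this kind of injector makes its smallest repeatable shots at maximum pressure and 10 ms or less. At about 25 nL each, I'd have eight levels and 48 stacks, taking four hours. Since that volume is only a starting estimate for our rig, I'll calibrate before booking. With the pressure at its top and no restrictor, I'll work down from 10 ms in 1–2 ms steps, photographing replicates, and keep the last duration before ejection turns ragged. Then I'll divide 200 nL by the measured mean volume and reserve half an hour for each level.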